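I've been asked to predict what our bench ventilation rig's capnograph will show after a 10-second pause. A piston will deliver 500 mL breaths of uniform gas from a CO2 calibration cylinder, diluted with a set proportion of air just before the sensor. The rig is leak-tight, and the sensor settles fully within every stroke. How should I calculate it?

This means carrying a ratio from continuous running across an interruption, which fails if waiting changes what gets sampled. In ARDS, a 10-second hold and a 4-second expiration abolish the average arterial-to-end-tidal gap, so fixed dilution predicts too little. Probably gas mixes and gains CO2 from blood, slow units empty, and the analyser catches up.

All of that needs something left unfinished. My gas is already uniform, nothing adds CO2 while it waits, and the sensor has settled. The dilution really is fixed. I'll multiply the source PCO2 by the fraction of the mixture that comes from the cylinder, and predict the same plateau with or without the pause.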